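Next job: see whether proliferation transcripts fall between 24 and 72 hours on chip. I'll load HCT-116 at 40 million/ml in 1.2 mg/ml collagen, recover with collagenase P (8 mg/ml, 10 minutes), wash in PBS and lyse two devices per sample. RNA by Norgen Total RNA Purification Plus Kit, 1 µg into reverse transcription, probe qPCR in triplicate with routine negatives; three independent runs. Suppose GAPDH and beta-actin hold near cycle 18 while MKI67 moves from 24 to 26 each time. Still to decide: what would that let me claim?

If this result proved wrong despite clean negatives, I'd trace it back to recovery from the gel. Collagenase or digested collagen could conceivably reach the RNA, but the PBS wash, denaturing lysis and column washes should remove nearly all of it. To fake your result, residue would have to suppress MKI67 fourfold, only at 72 hours, while sparing both references in three runs. That is very unlikely.

Your controls also can't see whether digestion changes the transcripts or releases an unrepresentative set of cells. Ten minutes can induce stress genes, but is too short for much MKI67 decay, and both time points get the same treatment. Selective recovery would have to leave most cycling cells behind at 72 hours, which is implausible if the gel visibly dissolves.

You could claim that MKI67 mRNA falls roughly fourfold relative to GAPDH and beta-actin between 24 and 72 hours, assuming near-100% amplification efficiency. Both references holding steady at equal RNA input supports that normalisation. The fall is consistent with reduced proliferation, as you might expect at this density. It is an average for one marker in the recovered cells, so it doesn't establish a fourfold drop in division, its cause or its location. For "proliferation transcripts" in the plural, add TOP2A or CCNB1 on the same cDNA.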